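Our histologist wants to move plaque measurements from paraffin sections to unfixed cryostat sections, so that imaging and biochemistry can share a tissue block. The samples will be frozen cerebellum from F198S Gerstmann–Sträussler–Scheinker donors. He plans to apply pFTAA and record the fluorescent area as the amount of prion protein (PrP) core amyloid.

The plan needs a pilot, because in the fixed version of this very tissue pFTAA stains a border around each core and leaves the core unlit. If that carries over, his areas will describe the wrong structure. Omitting formalin might uncover binding sites, but a role for fixation is unproven, and the filament fold could be the obstacle instead.

He should cut three serial sections for pFTAA, thioflavin S and mid-region PrP immunostaining, and add an unstained section and a known pFTAA-positive specimen. The essential step is to find confirmed cores cut through the middle and read their fluorescence apart from that of the border. Brightness over the whole plaque would conceal the failure. This will tell him whether frozen cores are missed, though not the mechanism.

A dead positive control or a lack of confirmed cores calls for another run. Cores brighter than background justify keeping pFTAA. If the control shines and the cores do not, he should measure with thioflavin S, using PrP and amyloid-β immunostains to help separate cores from borders.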